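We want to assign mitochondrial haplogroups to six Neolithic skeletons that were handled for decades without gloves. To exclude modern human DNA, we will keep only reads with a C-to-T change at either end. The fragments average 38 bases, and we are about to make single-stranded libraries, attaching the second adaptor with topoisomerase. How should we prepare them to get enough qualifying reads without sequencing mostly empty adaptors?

Reads qualify because terminal cytosines became uracils, which are read as thymine. Digesting uracil-bearing adaptor dimers with uracil-DNA glycosylase and APE 1 therefore attacks your evidence too. Copying first is no guarantee, since the copy remains unfinished until fill-in, after digestion. The 3′ signal can vanish, costing you qualifying reads, while 5′ damage, yield and mapping look normal.

So replace the first adaptor's uracil with an abasic dSpacer, omit both enzymes and use uracil-tolerant polymerases. Dimers remain suppressed, though less well at very low input. Evidence is limited, so confirm damage at each end before filtering.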